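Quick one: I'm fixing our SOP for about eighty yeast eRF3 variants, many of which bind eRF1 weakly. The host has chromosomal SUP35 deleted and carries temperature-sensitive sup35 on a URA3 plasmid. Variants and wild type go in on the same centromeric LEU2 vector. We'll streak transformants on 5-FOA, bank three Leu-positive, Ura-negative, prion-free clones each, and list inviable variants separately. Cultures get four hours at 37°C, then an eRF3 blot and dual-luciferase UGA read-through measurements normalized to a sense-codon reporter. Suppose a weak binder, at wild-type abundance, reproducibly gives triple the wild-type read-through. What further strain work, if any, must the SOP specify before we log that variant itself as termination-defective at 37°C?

We should compare the ways a cell can become resistant to 5-FOA. A centromeric plasmid is lost roughly once per hundred divisions, whereas mutating or converting URA3 while keeping the plasmid is orders of magnitude rarer. For any variant that supports growth, true loss will dominate. The temperature-sensitive protein then dilutes away over the twenty or more generations needed to form a colony, so we aren't relying on four hours at 37°C to remove it.

That comparison reverses when a variant cannot support life. The only survivors are then rare escapes, such as cells that retain the old allele or recombine it onto the LEU2 vector. Those appear as scattered papillae, however, while ordinary plasmid loss gives growth along the streak. The plates we already plan to use for listing inviable variants make that distinction.

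Could a background change produce the tripling? Weak binders may favor compensating mutations or extra plasmid copies, but these would generally soften the defect, and the blot would reveal substantial overexpression. A chance mutation that raises read-through is very unlikely to recur in three separate transformants. The obvious heritable alternative, [PSI+], is already excluded.

Heat could alter luciferase activity or termination generally, but wild type shares the vector and temperature shift, and the sense reporter accounts for general expression and enzyme effects. Matched abundance argues against simple eRF3 shortage. Since we are only claiming defective termination at 37°C, we needn't establish that weak eRF1 binding causes it. Rebuilding eighty strains would add little.

We need no further strain work. Have the SOP say that the three clones come from separate transformants showing growth along the 5-FOA streak, rather than isolated papillae. With those clones agreeing, we can confidently log the variant as termination-defective at 37°C on this UGA reporter.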